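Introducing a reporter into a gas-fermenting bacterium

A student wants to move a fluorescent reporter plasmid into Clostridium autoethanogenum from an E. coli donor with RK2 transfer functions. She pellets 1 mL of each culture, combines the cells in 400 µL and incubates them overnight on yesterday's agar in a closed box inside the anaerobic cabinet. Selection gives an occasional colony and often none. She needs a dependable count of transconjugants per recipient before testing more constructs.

Repeating this mating leaves two likely weaknesses untouched: too much water and too few cells. RK2 transfer needs sustained contact, and dry agar probably provides it by drawing liquid away from the cells. Briefly airing a fresh plate is unlikely to be enough.

Prepare rich, antibiotic-free 1.5% agar and leave the plates unsealed and inverted at 37 °C for one to two days, then make them anaerobic. Harvest about 40 mL of recipient at OD600 0.2–0.3 and 40 mL of donor at 0.2–0.5, since perhaps only a few recipients per million will acquire the plasmid. Wash the donor in anaerobic medium and combine both pellets in about 100 µL altogether. Spread this and incubate it anaerobically, outside the box, at 37 °C for 12–20 hours. The mixture must dry completely before you recover the cells for selection.

This advice rests on limited work with one strain of C. ljungdahlii. Measure its value in your species by mating equal cell numbers on fresh and dried plates, at two volumes, in triplicate.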